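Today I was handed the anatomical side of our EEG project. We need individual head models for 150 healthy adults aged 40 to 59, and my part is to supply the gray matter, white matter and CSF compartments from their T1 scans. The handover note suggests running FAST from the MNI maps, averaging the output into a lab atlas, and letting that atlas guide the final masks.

If I follow that note, my atlas could carry MNI's bias into every head model. Initialization is enough to introduce it, and averaging cannot cancel an error common to everyone. I'll therefore make the first pass prior-free, then warp and average each tissue's partial volume maps on a template for each decade. For the final masks, I need the age-matched priors (`-A`), their registration (`-a`) and `-P` to keep them active throughout. I don't know whether source localization will improve, but I can test the masks against manual tracings on held-out scans.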